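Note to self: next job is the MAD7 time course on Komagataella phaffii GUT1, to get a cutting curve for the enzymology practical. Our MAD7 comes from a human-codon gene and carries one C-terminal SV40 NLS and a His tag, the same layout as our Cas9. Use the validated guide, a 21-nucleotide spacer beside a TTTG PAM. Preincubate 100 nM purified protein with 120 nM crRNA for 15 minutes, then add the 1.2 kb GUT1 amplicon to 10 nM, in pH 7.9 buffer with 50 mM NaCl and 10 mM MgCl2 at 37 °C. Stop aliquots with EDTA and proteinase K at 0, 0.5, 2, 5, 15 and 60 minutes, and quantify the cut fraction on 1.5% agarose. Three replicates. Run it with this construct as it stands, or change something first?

Let's start with whether the construct's design matters in a tube. Human codon usage could affect how much protein a host makes, but we already have purified protein at a set concentration. A single SV40 NLS might limit nuclear entry in Komagataella, but our substrate is a naked amplicon, with no nucleus or chromatin in the way. A small C-terminal NLS and His tag are generally tolerated by this enzyme family, so we have no reason to rebuild it.

Next we check the chemistry. TTTG fits MAD7's preference for a T-rich PAM, and the 21-nucleotide guide is validated. The buffer, 10 mM magnesium and 37 °C are ordinary conditions for a Cas12a-type nuclease, and fifteen minutes with a slight excess of crRNA should load it. With a nominal tenfold excess of enzyme over DNA, we have single-turnover conditions even if a fair share of the protein is inactive.

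Could the readout mislead us? These enzymes can hold on to a cleavage product and shift its band, but EDTA stops the reaction and proteinase K releases the DNA. Activated MAD7 also has collateral nuclease activity, though that mainly attacks single-stranded DNA and should leave our duplex fragments measurable. A 1.5% gel suits a 1.2 kb substrate and its products.

Finally, we might worry about missing the rise, since we don't know this preparation's rate. Our samples run from 30 seconds to an hour, a 120-fold span, which covers both fairly fast and quite slow cutting. That is a sensible spread for a teaching curve, and three replicates will show us the scatter.

We can be confident of getting a usable cutting curve, so we run the time course as written with the construct as it stands.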